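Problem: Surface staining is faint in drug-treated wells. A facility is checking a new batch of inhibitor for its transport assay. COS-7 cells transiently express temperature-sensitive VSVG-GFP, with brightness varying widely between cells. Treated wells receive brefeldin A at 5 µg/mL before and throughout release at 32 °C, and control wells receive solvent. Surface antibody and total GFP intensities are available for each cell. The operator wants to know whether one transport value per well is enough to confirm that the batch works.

Assessment: A single value can mislead when a treatment removes only part of the cell's ER export capacity. After SEC23A knockdown, for example, the remaining paralog probably copes with modest amounts of cargo. The defect then appears mostly in bright cells, and expression classes need separate reporting.

These wells, however, received brefeldin A at a dose that shuts down traffic through the Golgi. Dim and bright cells are both blocked, so there is no largely unaffected majority to dilute the effect. Faint surface staining is the expected outcome, and a pooled value is appropriate.

Action: Select healthy, GFP-positive cells, keeping those with no detectable surface signal. Subtract background from both channels, divide surface by total fluorescence for each cell, and take the median for each well. Calculate percentage inhibition as 100 × (1 − treated median / solvent median). Confirm that solvent wells stain clearly, since failed staining or failed temperature release would also give faint surfaces. Accept the batch if independent repeats meet the facility's usual criterion for a strong block.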